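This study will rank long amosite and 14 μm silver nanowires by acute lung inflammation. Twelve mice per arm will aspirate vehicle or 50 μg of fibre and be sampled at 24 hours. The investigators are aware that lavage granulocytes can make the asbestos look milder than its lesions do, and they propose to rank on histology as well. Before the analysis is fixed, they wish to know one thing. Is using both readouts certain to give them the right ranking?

No. Ranking on both is a reasonable first response, but it carries no assurance of greater accuracy and may leave no single order. It does put on record the thickening and tissue infiltrates that lavage, which collects only free airspace cells, cannot register. That matters because amosite causes worse lesions than these wires at 50 μg yet can give the lower granulocyte count.

Each mouse will contribute one lavaged lung, with fluid recovery recorded, and one unlavaged lung scored blind. Granulocyte counts and lesion scores will be compared separately, between fibres and against vehicle. Doses will be stated as both mass and fibre number.

Both lungs will be stained for neutrophils. A larger share remaining after washing in the low-count arm will be read as favouring undercounting. Sparse neutrophils in its unwashed lungs will be read as suggesting that influx and injury diverge.

If the readouts agree, one order will be reported. If they conflict, both will be shown and the pair classed as unresolved.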